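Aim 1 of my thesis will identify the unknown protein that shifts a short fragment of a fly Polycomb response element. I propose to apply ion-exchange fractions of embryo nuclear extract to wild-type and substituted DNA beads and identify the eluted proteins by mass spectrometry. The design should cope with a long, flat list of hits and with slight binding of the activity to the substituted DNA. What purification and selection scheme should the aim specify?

Start from what subtraction requires: the factor must be detected on wild-type beads and missed in the control. Slight binding to substituted DNA threatens the second condition, so the true binder may be rejected.

The amount in the control is roughly the amount offered multiplied by the fraction captured. With the DNA fixed, I can lower the amount offered. Wild-type beads remove much of the factor, so their supernatant should feed fresh substituted beads. Substituted beads remove little, so their supernatant should feed fresh wild-type beads. I then wash, elute with 1 M KCl, subtract the final control, and rank by spectral count.

This puts Elba's subunits at the top. My own guess is that the first beads also soak up sticky proteins, but I would not promise my committee a better result than one pass gives. Candidates will be tested jointly as well as alone, then confirmed by competition and supershift.

Aim 1 will therefore open with a small comparison of both rounds at equal bead volumes, using silver stain and gel shift. It will adopt crossing if background or leakage declines with most wild-type activity intact, and a single pass otherwise.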